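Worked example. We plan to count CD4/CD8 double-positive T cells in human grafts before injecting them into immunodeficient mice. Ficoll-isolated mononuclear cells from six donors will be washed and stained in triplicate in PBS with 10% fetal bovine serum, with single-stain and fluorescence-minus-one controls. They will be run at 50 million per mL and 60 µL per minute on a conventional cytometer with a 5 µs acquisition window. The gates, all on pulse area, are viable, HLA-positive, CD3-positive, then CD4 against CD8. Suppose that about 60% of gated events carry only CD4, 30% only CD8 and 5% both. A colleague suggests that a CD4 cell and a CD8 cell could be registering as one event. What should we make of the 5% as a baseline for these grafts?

A cytometer adds together all the fluorescence arriving within one acquisition window, so a CD4 cell and a CD8 cell passing close together can register as one double-positive event. Here, 50 million cells per mL at 60 µL per minute gives 50,000 cells per second, or 0.25 cells per 5 µs window. Roughly 10–20% of events will therefore contain more than one cell, depending on how the electronics handle overlaps.

If T cells make up about 60% of the sample, with two CD4 cells for every CD8 cell, mixed pairs would contribute roughly 3–7% of gated events. These pairs are viable, HLA-positive and CD3-positive, so they pass every gate. Triplicates repeat the error, and the staining controls do not correct it.

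Your colleague could be explaining most of the 5%, so it cannot serve as a baseline. Dilute to about 2–5 million per mL, lower the flow rate, and add singlet gates using pulse height or width against area. Use the percentage that stays stable on further dilution.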